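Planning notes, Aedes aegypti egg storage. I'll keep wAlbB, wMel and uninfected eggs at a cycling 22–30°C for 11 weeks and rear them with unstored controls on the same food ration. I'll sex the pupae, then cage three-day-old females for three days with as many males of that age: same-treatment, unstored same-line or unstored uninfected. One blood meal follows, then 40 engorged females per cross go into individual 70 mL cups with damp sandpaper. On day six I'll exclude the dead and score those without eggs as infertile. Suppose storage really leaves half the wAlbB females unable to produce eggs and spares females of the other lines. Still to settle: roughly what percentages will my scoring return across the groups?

The scoring should return about half infertile for stored wAlbB females and few elsewhere. Unmated females also tend to withhold eggs, so widespread mating failure could inflate those figures. However, Aedes aegypti mates readily in cages, and three days with equal numbers of mature males should inseminate nearly all. Occasional misses will affect the controls too, and any weakness in stored males would show up against the two crosses with unstored males. Allowing a rough background of 5% non-layers, I expect 50–55% in stored wAlbB females whichever males they meet, give or take 15 points for samples of 40, and roughly 0–10% in every other group.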